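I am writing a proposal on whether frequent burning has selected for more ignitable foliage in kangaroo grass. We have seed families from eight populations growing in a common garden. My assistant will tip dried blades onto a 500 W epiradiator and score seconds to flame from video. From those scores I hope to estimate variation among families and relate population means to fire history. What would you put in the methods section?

I would begin with how you will obtain a delay long enough to vary. Dry blades tipped onto that heater may flare immediately. Your variance components would then mostly describe your assistant's hand movements, and you could wrongly conclude that there is no inherited variation. Adding families would not rescue this.

Specify a platform of 2-mm wire mesh, about 1 cm clear of the disc, where a thermocouple reads 370–400 °C before loading. Keep vertical airflow at 0.1 m/s and use 0.2 g of 2-cm lengths, dried at 70 °C for at least 48 hours. Ignition should take on the order of a second or a few, which 25 frames per second can resolve.

This arrangement has not been widely validated, so budget for a pilot with your finest and coarsest blades. Widen the gap if they light during loading, narrow it if they merely smoulder, and then hold it constant. Use the pilot variance to set replication.

After checking that scores are not bunched near zero, fit fire history as a fixed effect, with population and family within population as random effects. Confine your claims to leaf ignition.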